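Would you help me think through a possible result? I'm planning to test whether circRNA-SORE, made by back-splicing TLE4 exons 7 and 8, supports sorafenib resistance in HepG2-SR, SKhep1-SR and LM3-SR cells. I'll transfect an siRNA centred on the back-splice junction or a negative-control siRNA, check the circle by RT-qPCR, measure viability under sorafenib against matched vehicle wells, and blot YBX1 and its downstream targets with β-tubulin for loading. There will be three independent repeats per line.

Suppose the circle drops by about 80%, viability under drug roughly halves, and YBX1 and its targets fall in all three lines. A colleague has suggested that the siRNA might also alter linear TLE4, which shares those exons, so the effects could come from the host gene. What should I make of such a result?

The colleague's concern depends on how much of the siRNA can pair with linear TLE4. The back-splice joins the end of exon 8 to the start of exon 7, a sequence absent from the linear message. A centred siRNA therefore matches only about ten consecutive bases at either site, too few for efficient cleavage. Seed-mediated repression remains possible, but it is usually weak within coding sequence. Destroying the finished circle also should not alter host-gene splicing. A substantial fall in TLE4 is thus unlikely, and RT-qPCR across exons outside the circle would check it.

Matched vehicle wells cancel transfection effects and general growth inhibition to a good approximation. The negative control, however, has a different seed, so sequence-specific off-target effects do not cancel and could recur in all three lines. Such an effect would have to reproduce both drug sensitisation and the predicted YBX1 changes, which is possible but less likely than an on-target action.

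The result would reasonably indicate that circRNA-SORE supports sorafenib resistance and helps maintain YBX1, provided the halving holds after vehicle normalisation. Linear TLE4 will most likely be unchanged. A shifted junction siRNA or a rescue would strengthen the attribution, while showing that YBX1 mediates the resistance would require restoring YBX1.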